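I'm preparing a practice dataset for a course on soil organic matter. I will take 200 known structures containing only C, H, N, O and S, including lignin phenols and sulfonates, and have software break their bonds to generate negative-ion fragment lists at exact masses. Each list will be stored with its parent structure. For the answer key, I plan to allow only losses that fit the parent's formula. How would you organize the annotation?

Your fragment masses come from a program removing atoms from a structure you supplied. Each product therefore has one known parent, and each loss is made of that parent's atoms. Restricting losses to the formula is correct.

That restriction becomes a problem with measured spectra of terrestrial dissolved organic matter, where formulas are inferred and several ions fragment together. Some precursors there, particularly those assigned CHOS, match P, Cl or F losses. Evidence is limited, and unresolved ions, mistaken formulas and coincidence are all candidate explanations. With those data, one searches the wider loss list before filtering so that disagreements stay visible.

Your lists contain no measured peak that could be mixed or misassigned, and the atoms in each fragment are already known. A halogen loss with a similar mass would tell you nothing.

Subtract each fragment's formula from its parent ion's formula, calculate the exact mass of the difference, and check that atoms and charge balance. Merge duplicate losses while keeping their links to the parents. Then build the key with your formula restriction as planned.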